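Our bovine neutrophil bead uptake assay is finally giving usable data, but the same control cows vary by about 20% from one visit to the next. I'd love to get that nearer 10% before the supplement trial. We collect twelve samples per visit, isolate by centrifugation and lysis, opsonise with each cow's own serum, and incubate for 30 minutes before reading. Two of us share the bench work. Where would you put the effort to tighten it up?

I'd put it into the serum first, because each cow's opsonins can change between visits.

1. Pool serum from several cows, freeze single-use aliquots at −80°C and use it throughout. Keep a parallel own-serum condition if the supplement might act through opsonins.
2. Record each tube's wait and keep it consistent, starting isolation within three hours of the first bleed. Uptake can drift even within that window, and longer waits bring apoptosis despite refrigeration.
3. Count neutrophils after isolation and fix the bead ratio, say 10:1, using one well-mixed lot.
4. Stagger starts so every tube gets exactly 30 minutes at 37°C, then stop on ice.
5. Give each person the same steps every visit, and standardise lysis.

Before the trial, have both of you process split blood from three cows with both serum types, over two visits. That separates operator and serum effects. Some variation is biological, so if 10% proves elusive, balance treatment groups within every run and across the bleeding order.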